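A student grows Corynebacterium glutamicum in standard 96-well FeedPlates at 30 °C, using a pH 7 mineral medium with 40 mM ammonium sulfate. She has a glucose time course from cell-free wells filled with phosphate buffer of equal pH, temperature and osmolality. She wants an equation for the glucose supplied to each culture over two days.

Start with how glucose reaches the assay. Water enters the silicone osmotically, dissolves embedded crystals and drives sugar out. An early burst, m0, followed by a steady rate, v, gives the mass at time t:

m = v × t + m0.

However, an assay counts only intact glucose. If a fraction f emerges intact, then v = f × v_release. Matching osmolality reproduces the driving force but cannot guarantee the same f. Ammonia may react with concentrated glucose inside the matrix. That explanation is unproven, but ammonium does roughly halve measurable delivery from standard plates, levelling off above about 20 mM.

Her medium contains 80 mM ammonium, so v_medium ≈ 0.5 × v_buffer. Her buffer curve would overstate the feed about twofold.

Both constants must therefore come from her actual medium. She should incubate it without cells at 30 °C, assay three separate wells per time point across 48 hours, and weigh to correct for evaporation. Concentration times remaining volume gives m. She then fits the line with a free intercept, omitting saturating values above about 13 mg. Another formulation needs its own fit, since one high-release silicone barely responds to ammonium.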